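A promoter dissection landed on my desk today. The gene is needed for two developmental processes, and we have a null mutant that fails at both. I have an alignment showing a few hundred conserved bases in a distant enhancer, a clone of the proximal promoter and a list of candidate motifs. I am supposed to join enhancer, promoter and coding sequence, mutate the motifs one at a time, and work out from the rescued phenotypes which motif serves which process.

Every answer will depend on the starting construct, so I should settle the enhancer boundaries before making any mutations. The alignment locates the core, but it cannot tell me how much surrounding DNA contributes. The core alone might give some rescue while leaving nothing in reserve. A motif needed for one process could then appear necessary for both.

I will clone a short fragment and another of several kilobases with generous native flanks. For Lotus NIN I would simply take about 5 kb around the cytokinin-element core, but that guidance comes from one locus in hairy roots, so I need my own comparison.

For each process, I will divide the number of rescued transformants by the number scored and compare that with wild type. Good rescue of one process cannot vouch for the other. The mutation series goes on the fragment that comes closest for both.

If a mutation still removes both, I will try a longer enhancer before believing it. Even then, I will write "required in this construct" until we have altered the motif at the native locus.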